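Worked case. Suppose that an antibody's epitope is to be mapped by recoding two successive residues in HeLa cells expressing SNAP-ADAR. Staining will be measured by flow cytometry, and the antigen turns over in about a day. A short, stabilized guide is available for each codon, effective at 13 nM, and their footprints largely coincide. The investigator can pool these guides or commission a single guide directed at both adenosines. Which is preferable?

Begin with the geometry: two operations require access to one stretch of a molecule. Geometry shows that they cannot happen at the same moment, but says little about whether both can happen within a day. That depends on how long each agent remains attached, and on whether its work survives its departure. Brief visits that leave lasting changes allow a site to be used repeatedly.

The change here is deamination, which needs no guide to maintain it. The guides probably leave quickly, although this is inferred from limited evidence. Their modifications protect them from nucleases without guaranteeing prolonged binding. A prediction based on footprints alone is thus likely to be too pessimistic, and would commit the investigator to a needless round of synthesis and validation.

Pooling is the better starting point, because short SNAP-ADAR guides can edit neighbouring codons despite overlapping. Combine 2 pmol of each in one transfection, in 150 µL per well. Repeat at 48 hours and stain at about 72, so that edited protein has time to replace the old. In parallel wells, substitute a distant, enzyme-recruiting guide for each partner in turn, and compare Sanger yields as G/(A+G). Commission the new design only if editing suffers specifically when the two neighbours are combined.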